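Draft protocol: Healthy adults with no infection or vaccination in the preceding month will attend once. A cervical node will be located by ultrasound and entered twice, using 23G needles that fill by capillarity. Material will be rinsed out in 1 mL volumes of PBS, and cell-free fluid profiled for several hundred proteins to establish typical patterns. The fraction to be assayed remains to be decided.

Comments: Recent immune stimulation would ordinarily be the concern, but the entry criteria cover it. The open decision matters because so little material enters so much buffer. Under those conditions, a sparse collection can distort a profile more than modest contamination does. A poorly filled needle here would make common proteins seem rare and donors seem dissimilar.

Though it samples undisturbed tissue, the first pass appears to give poorer, less consistent profiles than the second, whose signal isn't explained by equally diluted blood. The evidence is modest and the cause unsettled. I suggest these steps:

1. Use a fresh needle for each pass, and rinse each four times with 1 mL of ice-cold PBS into separate tubes.
2. Spin at 400 g for five minutes and freeze the supernatants unpooled at −80°C.
3. Process an identical needle of finger-prick blood the same way.
4. Assay the second pass's first rinse beside that control, recording redness without rejecting for it.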